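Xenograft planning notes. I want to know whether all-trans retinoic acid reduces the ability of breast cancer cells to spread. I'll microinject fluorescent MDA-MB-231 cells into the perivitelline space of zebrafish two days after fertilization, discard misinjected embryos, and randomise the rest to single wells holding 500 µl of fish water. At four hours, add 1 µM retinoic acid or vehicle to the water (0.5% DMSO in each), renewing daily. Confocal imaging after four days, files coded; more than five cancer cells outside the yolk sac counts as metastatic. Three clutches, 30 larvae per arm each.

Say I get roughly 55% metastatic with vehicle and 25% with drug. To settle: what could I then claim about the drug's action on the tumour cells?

Your final number counts cells that survive injection, enter vessels, travel in the blood, lodge somewhere and remain fluorescent four days later. Retinoic acid in the water reaches the fish as well as the graft, so it can act at each step.

The largest concern is the host. Retinoic acid is a potent developmental signal, normally active at nanomolar levels. Two-day larvae are past the most sensitive patterning stages, but their hearts, vessels and jaws are still developing. Light and plastic will remove some drug, yet daily renewal at 1 µM, with uptake into lipid-rich yolk, makes stunting, oedema and weaker circulation likely. Slight shortening would hardly matter, but spread in this model depends heavily on blood flow. Poor flow could leave fully invasive cells at the injection site and plausibly explain your whole difference. Vehicle controls cannot reveal that, and larvae that die drop out of the count.

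Cells that do escape can also die or divide less. A fall from eight cells to four changes a larva's category without any change in invasion. MDA-MB-231 cells are relatively resistant to growth inhibition by retinoic acid, so I rank this second.

You could therefore claim that treating the larvae reduced the fraction with disseminated cells from 55% to 25%, but not that the drug acted on the tumour cells. To test that, pretreat cells in culture, wash them and inject equal viable numbers into untreated fish, bearing in mind that the effect may fade. Compare untreated cells in pretreated fish, and record blood flow, oedema, survival and total graft burden.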